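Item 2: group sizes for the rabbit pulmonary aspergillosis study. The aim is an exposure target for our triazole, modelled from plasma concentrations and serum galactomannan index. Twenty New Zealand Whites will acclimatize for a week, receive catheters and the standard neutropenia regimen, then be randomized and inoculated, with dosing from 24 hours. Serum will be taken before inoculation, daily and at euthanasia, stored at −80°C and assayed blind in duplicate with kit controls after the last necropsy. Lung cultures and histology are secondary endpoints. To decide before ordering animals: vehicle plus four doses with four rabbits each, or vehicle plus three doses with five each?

Both layouts use twenty rabbits. An exposure target comes from a curve fitted across individual animals, so coverage of the falling part of that curve matters more than the precision of any group mean. Four doses give a better chance of bracketing it. Five per group would cushion early deaths, but daily sampling means that animals lost early still contribute data.

Either layout depends on galactomannan reflecting fungal growth in the lung. The index and its usual cutoff were developed for human serum, where background is normally low. Rabbits eat plant material, and hay, pellets and bedding can carry mould antigen or cross-reacting polysaccharides, which may enter the blood, particularly if cytotoxic treatment injures the gut. The marker is well established in rabbits, so high background is only a risk, but earlier success depended on low baselines, which a new shipment with its own feed and bedding need not share.

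Freezing at −80°C makes antigen loss unlikely, and blinded duplicates with kit controls address reader bias and assay failure. None of these shows whether uninfected animals are negative. The pre-inoculation sera would show it, but only after the last necropsy, when nothing can be changed. Subtracting baseline would be an unreliable rescue, since dietary antigen can fluctuate and the assay saturates at high values. Cultures and histology supply one terminal observation per animal and could not replace the time course. By contrast, an early assay costs about one plate and fits within the week already set aside.

The study should use vehicle plus four widely spaced doses with four rabbits each, with serum from every animal assayed during acclimatization, before catheters or immunosuppression. If indices are uniformly low, below about 0.5, the work proceeds as written. If they are raised, the start should be postponed, the feed, hay and bedding replaced, and the animals retested until values fall, with persistently positive rabbits replaced before randomization.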